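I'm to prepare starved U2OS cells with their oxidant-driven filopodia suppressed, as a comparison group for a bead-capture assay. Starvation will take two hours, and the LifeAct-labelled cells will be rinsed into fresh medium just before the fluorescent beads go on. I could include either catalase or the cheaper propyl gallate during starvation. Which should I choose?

The obvious concern is that an additive might coat the beads, but it will be rinsed away before they arrive. More important is that both options work by transforming an oxidant, so I need to know what each leaves behind. A treatment whose product is the stimulus will strengthen the response that I want gone.

Catalase takes extracellular H₂O₂, the signal here, to water and oxygen. Propyl gallate probably takes superoxide to H₂O₂, as a dismutase would, and at 20 µM it adds filopodia to starved cells. My "suppressed" group would have the most of all, and I could read the capture results backwards.

I'll use catalase at 60 µg/mL throughout starvation, and count filopodia after the rinse to verify suppression. In a pilot, I'll confirm the signal by giving fed cells 0.2 mM H₂O₂ for two hours. Propyl gallate can serve only as an enhanced group, once I've checked that catalase cancels its effect in my hands.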